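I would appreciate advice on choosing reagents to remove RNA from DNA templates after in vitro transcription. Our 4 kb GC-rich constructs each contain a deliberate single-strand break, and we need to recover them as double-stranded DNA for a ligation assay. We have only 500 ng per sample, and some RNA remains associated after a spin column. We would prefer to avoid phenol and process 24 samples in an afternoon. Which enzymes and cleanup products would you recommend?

I would use E. coli RNase H together with RNase A, followed by proteinase K and AMPure XP beads. The persistent RNA is probably hybridized, since GC-rich, nicked templates readily form R-loops. RNase H removes that fraction, while DNase-free RNase A digests the free RNA.

Dilute each sample to 50 µL in RNase H buffer, add 5 units of RNase H and 0.5 µg of RNase A, and incubate for 30 minutes at 37 °C. Add EDTA to 10 mM and proteinase K to 0.2 mg/mL for another 20 minutes. Avoid alkali and denaturing temperatures, which can separate the nicked strand.

Bind with 0.6 volumes of beads, wash twice with fresh 80% ethanol, and dry only briefly. Elute in 20 µL of 10 mM Tris, pH 8, for ten minutes at 37 °C. Expect roughly 70 to 90% recovery and about two hours for all 24 with a multichannel pipette. Without a magnet, Zymo DNA Clean & Concentrator-5 columns are a good alternative.

Try one spare sample first, checking it by gel and Qubit dsDNA assay, since RNA inflates absorbance readings. If RNA persists, double the RNase H and add RNase T1, which cuts G-rich stretches that RNase A misses. Carry an untranscribed, nicked template through everything to confirm that it still ligates.

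If the break is in the nontemplate strand, the displaced end can fold on itself, leaving some molecules with an unligatable gap after RNA removal. If your spare is RNA-free but ligates worse than the control, try five minutes at 65 °C in 50 mM NaCl and cool slowly. Stable folds may persist, so recheck ligation.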